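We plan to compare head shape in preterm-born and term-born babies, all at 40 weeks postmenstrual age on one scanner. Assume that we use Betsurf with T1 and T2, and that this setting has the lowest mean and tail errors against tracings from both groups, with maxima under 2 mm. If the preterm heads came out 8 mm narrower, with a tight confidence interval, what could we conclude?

Your widths depend on an edge found by merging two contrasts, and merging can backfire when one contributes more confusion than information. In newborns, T2 can markedly degrade Betsurf's outer scalp, probably because it shows skin poorly. T1 thresholding is normally the safer start.

For that to explain your result, though, the combined fit would have to misplace the scalp substantially on your scans. Under your assumptions it is the most accurate option, checked in both groups, with errors far smaller than the difference. That is exactly when T2 belongs in the fit.

Keep both images and report the difference with its interval. You could conclude that the preterm-born babies in your cohort have narrower heads at the same postmenstrual age.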